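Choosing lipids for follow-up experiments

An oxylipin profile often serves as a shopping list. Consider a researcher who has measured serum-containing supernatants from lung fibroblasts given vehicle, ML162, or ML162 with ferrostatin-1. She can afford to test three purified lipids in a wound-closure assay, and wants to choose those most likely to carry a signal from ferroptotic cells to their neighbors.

A list ranked by increase and apparent rescue could send her after lipids that were never released, or whose induction ferrostatin-1 never blocked. The inhibitor can depress basal prostaglandin output, disguising a persistent response as a return to normal. Meanwhile, dying cells can leave unconsumed the oxylipins already in the medium.

Before ordering, she should repeat the profile with vehicle (V), inducer (I), inhibitor alone (F), both (IF), and cell-free medium (M), matching serum and incubation time. Each candidate then faces two tests.

First, IF/F must be near one and clearly below I/V. She should test this through the interaction in a two-way ANOVA on log concentrations, inspect confidence intervals, and verify that F is quantifiable. Similar ratios leave dependence undecided. Evidence for basal suppression comes from mouse fibroblasts, so F/V must establish its size in her cultures.

Second, I must exceed both V and M to show net release.

Only lipids passing both tests should be ranked, ideally after confirmation with another inducer and a genetic rescue.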